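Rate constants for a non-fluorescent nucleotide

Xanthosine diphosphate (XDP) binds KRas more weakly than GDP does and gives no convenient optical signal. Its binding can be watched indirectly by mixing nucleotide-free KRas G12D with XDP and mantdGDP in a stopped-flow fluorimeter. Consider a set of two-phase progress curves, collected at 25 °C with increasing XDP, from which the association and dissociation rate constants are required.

The slower phase has two possible sources. One is the replacement of bound XDP by probe. The other is KRas itself, of which a fifth to a third may behave as a dormant pool that gradually becomes able to bind. An analysis that omits this pool assigns its amplitude to XDP and distorts both constants.

The sources are separated with a zero-XDP curve, recorded at 1 µM each of protein and probe under otherwise identical conditions and for the longest duration used. This curve is first fitted numerically as a simple association. If the fit is adequate, including its long second-order tail, no dormant pool is needed.

A persistent additional rise calls for three reactions:

N ⇌ R
R + probe ⇌ R·probe
R + XDP ⇌ R·XDP

Here N is dormant protein and R is competent protein, and the two start at equilibrium. Hold the probe's off-rate near 10⁻⁴ s⁻¹ and fit the remaining constants globally, including the zero-XDP curve. Because N has been deduced from kinetics and its physical nature is uncertain, the control is repeated with each purification.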